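To make droplets from the adhesion proteins talin and vinculin, biochemists try to spring vinculin open by mutation. The customary mutant releases one of its two catches. The other holds, no droplets appear, and the change seems worthless.

Malaria researchers see something related when they block the parasite's isoprenoid lipid production with fosmidomycin. Plasma in the medium offers replacement material, blunting the drug. Both interventions hit their targets while something else preserves the status quo.

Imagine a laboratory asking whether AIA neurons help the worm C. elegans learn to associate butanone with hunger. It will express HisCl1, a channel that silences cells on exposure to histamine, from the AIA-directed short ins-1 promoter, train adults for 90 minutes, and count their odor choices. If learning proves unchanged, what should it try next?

Again there is a single target and a distant readout, so anything that takes up the slack will make the target seem irrelevant. Other neurons are probably the second catch here, although feeble silencing remains possible. Moving to another candidate would mean abandoning a real contributor.

Vinculin's other catch can be mutated, but AIA's partners are unknown. The next move is therefore a less selective gcy-28d::HisCl1 line, which silences AIA with several other neurons and nearly wipes out learning. In that line, the laboratory should knock down the channel in AIA, using sense and antisense RNA from the long ins-1 promoter, check that knockdown hasn't spread, and look for learning to return on histamine.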